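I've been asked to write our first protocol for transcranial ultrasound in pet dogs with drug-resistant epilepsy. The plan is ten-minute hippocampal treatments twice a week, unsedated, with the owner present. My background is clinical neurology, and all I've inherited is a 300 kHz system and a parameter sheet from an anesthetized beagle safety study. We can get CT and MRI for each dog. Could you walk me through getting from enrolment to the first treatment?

Start by treating the beagle sheet as an exposure ceiling, since it can't establish awake tolerability or efficacy. Get ethics approval, owner consent and a physicist to calibrate the system. Enroll dogs with Tier II idiopathic epilepsy and at least two seizures monthly despite two adequate drugs, ideally with evidence of temporal onset. Keep an eight to twelve week baseline diary on stable medication.

Acquire MRI and thin-slice CT under one anesthetic, with fiducials on a custom head mount. Simulate each dog's pressure and heating, because skull and temporalis thickness vary enormously. Keep the mechanical index below 1.9 and warming below 2°C, and check for reflections from the skull base.

During baseline, train each dog to hold a chin rest with the mount, gel and dummy transducer. Awake dogs may hear abrupt pulses through the skull, so use ramps of several milliseconds. A low duty cycle, around 5%, is a reasonable start, but have the physicist check any waveform changes.

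On the day, clip, couple and confirm alignment. Test for ten seconds at half the planned pressure (a quarter of the intensity). If the dog shakes its head or flinches, lower it and retest. Even trained animals may react to harmless exposures, possibly through scalp sensation. Tolerance in dogs is uncertain, so let the protocol allow individual intensities well below the beagle setting, and record each. Then give 30 seconds at the tolerated level, building to ten minutes over several visits. Have IV access, midazolam at 0.2 mg/kg and ideally EEG ready. Stop for distress or seizures, observe for two hours, and postpone after recent clusters. For dogs that won't settle even at reduced intensity, prespecify light sedation or withdrawal.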